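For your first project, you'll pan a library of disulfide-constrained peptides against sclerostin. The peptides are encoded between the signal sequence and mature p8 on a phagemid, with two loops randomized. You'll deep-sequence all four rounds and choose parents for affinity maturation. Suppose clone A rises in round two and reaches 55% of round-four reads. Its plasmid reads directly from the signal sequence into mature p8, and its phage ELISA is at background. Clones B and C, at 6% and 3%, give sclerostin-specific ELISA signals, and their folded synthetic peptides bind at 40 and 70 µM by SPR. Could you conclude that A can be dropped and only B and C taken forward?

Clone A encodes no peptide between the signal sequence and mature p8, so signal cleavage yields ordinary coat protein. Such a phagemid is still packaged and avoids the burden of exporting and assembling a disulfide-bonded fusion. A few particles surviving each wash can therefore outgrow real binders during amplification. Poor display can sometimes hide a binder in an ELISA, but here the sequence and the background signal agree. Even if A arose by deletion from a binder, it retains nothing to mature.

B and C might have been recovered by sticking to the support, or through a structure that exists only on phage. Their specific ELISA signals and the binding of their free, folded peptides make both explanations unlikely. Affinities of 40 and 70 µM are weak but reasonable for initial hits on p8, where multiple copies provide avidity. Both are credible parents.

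Does A's takeover undermine the choice of those two? It shows that abundance in this selection reflects growth as well as capture, which would matter if B and C had been chosen on read counts alone. Their case rests on measured binding, however, and growth in bacteria cannot produce an SPR response from a synthetic peptide. Nor has A hidden the rest of the pool. Taking 55% of the reads cuts the depth for other clones only about twofold, and removing it from the count leaves their order unchanged, with B and C at roughly 13% and 7%.

Other binders may lie among the remaining reads, as in any selection, but maturation needs workable starting points, and there are already two, so one can stand in if the other improves poorly. An abundant clone with an intact insert and a negative ELISA would be harder to dismiss, since it might bind below the detection limit. That possibility requires a peptide, and A has none.

A can be dropped as an insertless clone, and B and C taken forward into affinity maturation.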